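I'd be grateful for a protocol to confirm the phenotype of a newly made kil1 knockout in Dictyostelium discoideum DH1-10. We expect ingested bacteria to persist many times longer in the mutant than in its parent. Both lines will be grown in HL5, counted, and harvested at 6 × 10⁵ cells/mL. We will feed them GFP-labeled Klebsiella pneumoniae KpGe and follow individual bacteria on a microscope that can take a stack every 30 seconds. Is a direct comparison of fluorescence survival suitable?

Yes, it is. The choice of baseline becomes a problem when you are looking for faster destruction, because a control that finishes in a few minutes leaves little room for improvement. A slower baseline does occur in DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, where the fluorescence half-life of ingested KpGe is about a quarter of an hour. Unequal harvest densities can therefore also muddy a comparison.

Your cultures will be equally sparse, and you expect a long delay, which a quick parent cannot conceal. Run the ordinary assay as follows.

1. Harvest both lines at the planned 6 × 10⁵ cells/mL and write down the counts.

2. Wash the amoebae and the bacteria in pH 6 phosphate buffer containing 100 mM sorbitol.

3. Allow the bacteria 5 minutes to settle in glass-bottom wells, then add one amoeba for every three bacteria.

4. Acquire five planes, spaced 3 µm apart, every 30 seconds for two hours. The stack helps you distinguish a bacterium that has gone dark from one that has left the focal plane.

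5. Follow about 30 bacteria per line, starting each clock at engulfment so that late feeding is not mistaken for slow digestion. Record uptake per amoeba as part of the scoring.

6. Perform eight independent experiments, with the parent present in each.

7. Draw Kaplan–Meier curves of the fraction still fluorescent. Censor any bacterium that is still glowing when its track ends, since discarding it would make the mutant look quicker than it is.

8. Measure the area under each curve from 0 to 75 minutes. Calculate 100 × parent area / mutant area for each experiment, and use experiments as your replicates.

Values well below 100 indicate the defect you expect. Go ahead with your sparse cultures, and report the result for that density.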